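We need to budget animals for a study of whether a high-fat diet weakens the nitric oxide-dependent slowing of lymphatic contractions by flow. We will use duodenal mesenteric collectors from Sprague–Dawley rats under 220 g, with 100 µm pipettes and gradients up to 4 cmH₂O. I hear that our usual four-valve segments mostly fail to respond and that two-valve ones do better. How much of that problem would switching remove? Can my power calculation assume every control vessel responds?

Switch to unsupplemented two-valve segments, and budget for some nonresponders. Around nine in ten long segments fail to slow, leaving almost nothing for a diet to weaken. With two valves, most control vessels should respond, and frequency roughly halves at 4 cmH₂O, but the size varies. I cannot promise how much improvement shortening alone will deliver, because animal batch, preparation and the means of driving flow could explain part of the difference.

Measure each vessel for two minutes at each of 3/3, 4/2 and 5/1 cmH₂O, inlet/outlet. Repeat after 20–30 minutes of 100 µM bath L-NAME, and take the slowing lost as the nitric oxide-dependent component. Check nonresponders with 1–10 µM acetylcholine, but do not drop them merely for failing to slow, since that could be your diet effect.

Avoid rescuing long segments with L-arginine, because it enhances the response pharmacologically and often prevents L-NAME from removing it.

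Treat halving as a rough planning figure, and set final animal numbers from the mean and spread in your first two-valve controls, including the nonresponders.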